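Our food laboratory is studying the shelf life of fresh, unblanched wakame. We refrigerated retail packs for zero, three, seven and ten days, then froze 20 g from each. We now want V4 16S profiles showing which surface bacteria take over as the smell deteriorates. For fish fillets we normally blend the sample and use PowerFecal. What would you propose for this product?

Soak the bacteria off the wakame and extract the collected cells with a bead-free kit that removes inhibitors. Unlike fish, wakame contains chloroplasts, which V4 primers amplify. Blending releases them, swabbing also tears surface cells, and bead-beating can increase their share of the reads.

Cover 1.5–5 g of evenly cut, thawed blade with sterile phosphate-buffered saline plus 1% BFR Peroxyvir, an enzymatic detergent for biofilms. Agitate it for two hours at 25 °C and 180 rpm. A 15-minute spin at 300 × g settles the seaweed debris. Move the supernatant to a fresh tube and harvest the bacteria at 10,000 × g for 10 minutes at 4 °C.

Wakame is an alginate-rich kelp, so try QIAamp Fast DNA Stool first. A barely measurable extract can sequence better than a concentrated one full of inhibitors. Test undiluted, tenfold and hundredfold diluted template, and repurify if dilution is necessary.

Spoiling tissue may already be leaking, so the benefit is uncertain there. Compare chloroplast fractions against your usual preparation on triplicates from days zero and ten, with reagent blanks.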